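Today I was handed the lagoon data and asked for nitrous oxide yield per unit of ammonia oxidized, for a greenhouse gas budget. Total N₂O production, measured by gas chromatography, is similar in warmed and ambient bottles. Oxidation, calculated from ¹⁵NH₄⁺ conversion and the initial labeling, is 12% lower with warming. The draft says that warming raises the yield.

The higher yield rests entirely on my denominator. Warming may regenerate unlabeled ammonium faster, lowering its ¹⁵N fraction, F, and faking that 12% drop even in consistent, linear data.

I will request a repeat with F measured throughout at both temperatures. Then oxidation equals the rate of ¹⁵N accumulation in nitrite plus nitrate divided by time-averaged F, and yield equals N₂O production divided by that result. If the oxidation difference goes, the yield increase goes with it. Until then, I am leaving the warming effect out of the budget.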